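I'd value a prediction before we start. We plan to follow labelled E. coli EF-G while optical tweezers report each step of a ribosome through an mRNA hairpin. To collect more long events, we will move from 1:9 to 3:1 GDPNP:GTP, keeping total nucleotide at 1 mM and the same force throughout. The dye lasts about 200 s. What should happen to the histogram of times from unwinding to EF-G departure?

Tension on the message can affect ribosome kinetics, but you hold it constant, so it won't explain a difference between your conditions.

What I would think about is that the competition between two ligands may continue after the enzyme has docked. A pocket that looks shut can still open over seconds. Where leaving requires a chemical reaction, swapping an inert ligand for a reactive one may be the quickest exit, and every inert replacement starts the wait again.

In your chamber, GTP offers that exit and GDPNP postpones it. Expect the tail to stretch as well as grow, from a few seconds to something like 15 or 20, although the exact factor is uncertain. The slow share should rise from about a tenth to somewhat under half. If you fixed the slow lifetime at its 1:9 value, you would underestimate the stall severalfold and distort the fitted fraction too.

The working interpretation is that EF-G exchanges GDPNP for GTP without leaving the ribosome, though this is inferred from kinetics. To test it, add 1:2 and a GTP-only control, also at 1 mM. Record for several minutes, since some stalls will pass 50 s. Fit two exponentials by maximum likelihood, letting each ratio have its own slow lifetime and fraction. An intrinsic lifetime would stay put while the fraction rose, whereas exchange should raise both.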